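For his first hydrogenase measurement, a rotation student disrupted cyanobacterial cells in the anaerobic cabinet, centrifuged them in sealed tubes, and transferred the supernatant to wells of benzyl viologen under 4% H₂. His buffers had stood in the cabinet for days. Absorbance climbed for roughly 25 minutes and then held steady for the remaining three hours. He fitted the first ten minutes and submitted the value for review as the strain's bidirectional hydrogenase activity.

His exclusion of air was careful, but the value is probably too low. He left out anaerobic desalting and the addition of reduced glutathione. Without them, an extract can quit this early even in a good cabinet. With both, he may see about twice the maximum rate and continued reduction past two hours. The plateau does not prove that the reaction was complete or the enzyme dead, since extracts can also reoxidize the dye.

He should repeat the work inside the cabinet as follows.

1. Run 25 mL of anoxic buffer (50 mM phosphate, 10% glycerol, pH 6.8) through a 5 mL desalting column. Follow with 0.5 mL of supernatant, and collect the protein in roughly 2.5 mL.
2. Assay that fraction for protein and dilute it to 0.5 mg/mL, including 2.5 mM reduced glutathione from a new stock. Old stocks oxidize and depress activity. Save 10 mM for samples exposed to air, as it lengthens the lag.
3. Start the reaction with one volume of sample in ten of H₂-equilibrated buffer, at 30°C and 1 mM final benzyl viologen. Try extra wells with glutathione kept at 2.5 mM.
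4. Collect about 200 minutes of readings at 545 nm, staying in the detector's linear range. Use dye reduced with titanium(III) citrate in identical wells as the standard.
5. Show that thiol alone and extract lacking hydrogenase leave the dye colorless, and see whether that extract bleaches prereduced dye.
6. Replace the ten-minute fit with three fits, covering 0–30 minutes, the fastest 30 minutes, and 120–150 minutes. For µmol H₂/min/mg, multiply each blank-corrected slope per minute by the well volume in mL, then divide by (2 × absorbance per mM × mg protein).

The improvement has not been established across species, so his repeat should carry one extract through three ways: unchanged, desalted only, and desalted with glutathione.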